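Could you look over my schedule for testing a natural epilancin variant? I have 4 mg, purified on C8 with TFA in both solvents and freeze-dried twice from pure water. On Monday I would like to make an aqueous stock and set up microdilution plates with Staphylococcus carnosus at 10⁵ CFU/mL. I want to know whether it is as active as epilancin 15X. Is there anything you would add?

What catches my eye is that both dryings were from water, which leaves trifluoroacetate attached to a peptide this cationic. Your variant could seem misleadingly weak, even with carryover far below anything that alters growth.

Postpone the plates by about five days. Dissolve the powder in roughly 12 mL of 2 mM HCl, freeze it and lyophilize completely. Complete at least three rounds before making and quantifying your water stock. Treat the 15X reference identically. Support for this in variants is thin, so compare some reserved starting material, mole for mole, in replicate.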